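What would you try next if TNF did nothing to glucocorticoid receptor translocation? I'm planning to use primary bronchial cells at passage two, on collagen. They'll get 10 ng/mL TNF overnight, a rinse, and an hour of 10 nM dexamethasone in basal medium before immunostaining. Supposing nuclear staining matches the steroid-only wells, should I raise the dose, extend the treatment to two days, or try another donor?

Best answer: All three options keep the same gap in your protocol, in which the suspected inhibitor is absent while the process it should inhibit takes place. That design detects only effects that outlast removal, and being slow to appear doesn't guarantee that an effect is slow to disappear.

Your rinse removes the TNF just as the receptor is about to move. If inhibition needs continuing signalling, you would underestimate it, and might use up several donors before wrongly calling the cells insensitive.

There is a precedent, though its mechanism is unresolved. In a lung epithelial line, overnight IL-1β cuts steroid-driven nuclear receptor by about 30% only if it also accompanies the steroid, and adding it just for that hour isn't enough. For TNF in primary cells this is only a suspicion, so test it first at your present dose. Run four steroid-treated arms, with TNF overnight only, during the challenge only, in both periods, and in neither. Rinse them identically, and include vehicle and TNF-only controls. If the rinse is hiding an effect, the arm with TNF throughout should fall below the overnight-only arm.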